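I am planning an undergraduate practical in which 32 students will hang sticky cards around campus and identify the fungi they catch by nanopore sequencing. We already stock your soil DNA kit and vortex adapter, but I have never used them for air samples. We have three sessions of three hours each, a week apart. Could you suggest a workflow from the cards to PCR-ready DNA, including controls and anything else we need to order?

The soil kit and vortex adapter should suit this well, provided you plan for ITS amplicon sequencing, since cards yield too little DNA to sequence directly. I would use 16 pairs, with extraction in session one, PCR in session two, and sequencing and analysis in session three. Pilot a few cards first, because some glues come off and clump during beating, which can ruin recovery, and keep the successful extracts as backups.

Have students hang cards 7 to 14 days before the first session, about 1.5 m high and sheltered from rain. If the glue proves troublesome, make cards from a PCR sealing film whose adhesive survives beating, such as Bio-Rad Microseal 'B', or use slides thinly coated with petroleum jelly and extract swabs of them.

Each pair should remove insects, cut about 2 square centimetres into narrow strips with clean scissors, and load them loosely into a bead tube, sticky side facing the beads. Avoid soaking the spores off with acetone or ethanol and extracting the dried residue, which can lose the whole signal from sealing film and possibly from other cards. Add lysis buffer to the strips, heat at 65 °C for ten minutes, and vortex at full speed for ten minutes, or up to twenty with a full adapter. Check its capacity, as you may need two rounds. Centrifuge, transfer the supernatant without any glue, and follow the kit protocol, eluting in the smallest recommended volume, usually 50 µL. Allow two hours, and freeze the DNA and spare card at −20 °C.

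Include an unexposed card, an extraction blank per round, and a card spiked with baker's yeast. Adding a no-template control and a fungal DNA positive at PCR keeps you within 24 barcodes. Proceed even if the DNA is too dilute to measure. Start with 2 to 5 µL in a 25 µL reaction for 30 to 35 cycles, and retry failures at 1:10 to relieve inhibition.

Besides cards or sealing film, order filter tips, full-length ITS primers such as ITS1F and ITS4, an inhibitor-tolerant polymerase, BSA, gel supplies, magnetic cleanup beads and a rack, and a fluorometric DNA assay. You will also need a flow cell and a compatible barcoding kit with its required enzymes. Prepare the library yourself before session three, so students have time to identify their catch.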